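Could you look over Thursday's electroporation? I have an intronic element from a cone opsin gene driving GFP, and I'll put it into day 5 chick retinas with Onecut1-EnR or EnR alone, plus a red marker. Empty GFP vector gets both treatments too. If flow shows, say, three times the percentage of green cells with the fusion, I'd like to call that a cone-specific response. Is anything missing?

Add two or three enhancers from different unrelated cell types, in your GFP backbone, each with countable signal. Run them beside your element with both Onecut1-EnR and EnR. This fusion raises several enhancers about 2- to 4-fold in chick retina, bipolar Chx10 among them, so a tripling wouldn't establish anything about cones. Empty vector stays dark either way and can't warn you. For every reporter, divide the mean percentage positive with the fusion by that with EnR. If the unrelated enhancers climb as far as yours, leave out "cone-specific."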